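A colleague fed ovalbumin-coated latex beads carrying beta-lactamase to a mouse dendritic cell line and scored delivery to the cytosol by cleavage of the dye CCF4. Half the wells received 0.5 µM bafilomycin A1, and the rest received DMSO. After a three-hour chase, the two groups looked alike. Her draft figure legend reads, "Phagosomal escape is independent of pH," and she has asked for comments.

Phagosomes can still acidify slightly under this much bafilomycin, and a slight drop may be enough to release cargo. Her legend should therefore say, "Strong acidification appears unnecessary, but a requirement for mildly acidic pH cannot be excluded."

Findings differ between labs, so she should check her own line. She can follow matching pHrodo beads through the chase, exclude external beads by antibody staining on ice, and immediately analyse the live, chilled cells. The residual response is (drug − start)/(vehicle − start), which compares fluorescence and is not a pH.

She should then repeat the escape assay with vehicle, bafilomycin and ammonium chloride side by side. The base should stay in throughout, at the lowest dose that flattens the pHrodo signal, and must leave CCF4 cleavage intact. Titrating the enzyme on the beads will show what reduction she could detect.

Escape that survives both treatments with verified neutralisation would justify her claim, within that sensitivity. A block by the base alone would suggest that mild acidity matters, although swelling or altered trafficking could also explain it.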